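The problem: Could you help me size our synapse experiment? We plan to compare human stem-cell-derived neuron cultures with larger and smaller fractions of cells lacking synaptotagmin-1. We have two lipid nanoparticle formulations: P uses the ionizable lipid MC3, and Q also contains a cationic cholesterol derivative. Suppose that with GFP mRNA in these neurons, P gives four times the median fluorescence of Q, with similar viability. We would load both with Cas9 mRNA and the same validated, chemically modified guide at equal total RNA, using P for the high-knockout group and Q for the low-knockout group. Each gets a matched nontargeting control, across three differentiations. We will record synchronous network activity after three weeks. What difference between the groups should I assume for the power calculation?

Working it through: The number you need depends first on how far apart the knockout fractions will be, so I would start with what the GFP result predicts. Similar viability makes gross toxicity an unlikely explanation, and testing in these neurons removes the worry about cell type. The guide is validated and shared, so its sequence should not separate the groups.

The cargo does change, however. GFP brightness reports translation of one short mRNA. Knockout requires a much longer mRNA and a small guide to be packaged and released, with the guide surviving until Cas9 appears. A cationic cholesterol derivative can alter RNA binding and release differently for those two molecules. Q could make less protein yet deliver more usable guide, and if guide is limiting, it could edit as well as P or better. Chemical modification helps the guide survive but does not equalize its delivery.

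Even if P delivers more of both, fluorescence is graded, while knockout stops at two disrupted alleles. Both formulations might exceed the amount needed in most cells. Your groups could thus be separated, equal or reversed, and nontargeting controls would not tell you which.

Nor would synchrony scale simply with knockout. Synaptotagmin-1 is known to be needed for fast synchronous release, but asynchronous release persists without it, and a connected network may keep bursting until many cells are affected.

I am confident that the fourfold figure cannot justify an effect size, although reversal is only a possibility. I would assume no particular difference between P and Q yet. Run a small dose series with the actual Cas9 and guide cargo, and count synaptotagmin-1-negative neurons at three weeks, recording activity from those same cultures. Then make your high and low groups from two doses of whichever formulation spans the wider range, keeping the matched nontargeting controls you planned.

Power the main experiment for the smallest change in synchrony you would consider biologically meaningful, using variation between differentiations, and let that calculation decide whether three are enough.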